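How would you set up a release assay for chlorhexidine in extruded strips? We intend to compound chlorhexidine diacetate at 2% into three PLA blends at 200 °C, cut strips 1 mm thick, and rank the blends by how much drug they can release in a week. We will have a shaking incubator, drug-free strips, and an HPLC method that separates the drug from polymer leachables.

Most people would warn you about polymer interfering with detection, which your HPLC separation already covers. I would look instead at the fact that a salt goes through a melt before you ask it to dissolve. Heat can leave a compound in a different form, and if that form is less soluble, a bath picked from the supplier's data sheet stops accepting it early. The curve then tells you about the bath.

Octenidine dihydrochloride can behave this way. Processing near 220 °C can leave it active but poorly water-soluble, possibly through HCl loss, so that printed PLA:PEO yields next to nothing in water and almost its whole load in 2 wt% Tween 20. That evidence is thin, and with your different salt and lower temperature it is only grounds for suspicion. If it does carry over, your three blends would look equally poor and you might discard a good one.

Settle it by sizing the test to heated drug. Hold some powder at 200 °C for your extruder's residence time, and check that its HPLC peak matches that of unheated powder. Measure the solubility of both at 37 °C, in water and in 2 wt% Tween 20. You need a vessel volume of at least three times the drug load divided by the heated powder's solubility. If water meets that at about 20 mL per strip, surfactant may be unnecessary. Otherwise start with Tween at a volume that passes, make your standards in it, and keep a water arm for comparison.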